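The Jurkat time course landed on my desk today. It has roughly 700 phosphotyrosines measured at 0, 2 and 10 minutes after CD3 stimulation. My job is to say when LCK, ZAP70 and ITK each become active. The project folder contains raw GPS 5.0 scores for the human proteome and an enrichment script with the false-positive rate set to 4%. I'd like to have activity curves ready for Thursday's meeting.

That 4% needs checking before I plot anything. If the three sets contain mostly the same sites, I'll get matching curves whatever the cells did. Belonging to different families is no protection, because tightening GPS tyrosine predictions increases overlap even among distant kinases.

I'll cut the scores for known phosphotyrosines at 15%, 9% and 4%, then divide shared sites by total distinct sites for every tyrosine kinase pair. Anything around 0.5 or above gets flagged. I want the number of flagged kinases at each cutoff, plus a network showing where my three sit.

Perhaps the models all favour familiar sites from training, leaving mostly those at 4%. That's only a hypothesis. I can probe it by seeing whether sites listed in more databases collect more kinases, and whether removing the most connected sites reduces overlap.

The script will get whichever cutoff flags the fewest kinases while covering enough of our sites, probably 15%. If LCK and ITK remain paired there, they get one joint curve. Even separate curves will be labelled as predictions.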